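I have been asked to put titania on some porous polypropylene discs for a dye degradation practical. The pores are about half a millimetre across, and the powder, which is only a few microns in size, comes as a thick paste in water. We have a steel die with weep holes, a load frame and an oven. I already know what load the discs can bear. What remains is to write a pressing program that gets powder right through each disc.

I will set the plunger to 100–200 mm/min and keep that speed right up to my safe load, checking overshoot on a spare. Creeping at 1–5 mm/min could reach the same load yet leave little coating. Water probably escapes through the weep holes first, stiffening the paste until it cannot enter even these wide pores. That explanation is unproven, and the speed range comes from another material, so I will vary speed at fixed force and heating, then work where the washed, dried discs stop gaining extra mass.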